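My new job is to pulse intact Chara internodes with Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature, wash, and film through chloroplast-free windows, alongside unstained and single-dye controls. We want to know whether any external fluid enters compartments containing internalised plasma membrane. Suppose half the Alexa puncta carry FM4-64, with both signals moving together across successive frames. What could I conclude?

Chlorophyll fluorescence is the usual worry, but the windows and unstained controls deal with that.

More interesting is that both labels cross an obstacle, which can hide targets from whichever passes slowly. Thick fixed tissue resists one DNA-cutting enzyme while yielding to a smaller one, possibly for this reason. Chara's wall probably staggers my dyes too, producing single-labelled endosomes that imitate sorting. Measuring the true shared fraction would call for loading both for 45 minutes on ice.

To mislead me, though, the delay needs a conclusion that rests on missing labels, and we're asking only whether any shared compartments exist. Late arrival can conceal those, but can't create them.

I'll keep the warm pulse and track the double-labelled puncta as planned. With clean controls, I could conclude that some external fluid does enter compartments containing internalised membrane.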